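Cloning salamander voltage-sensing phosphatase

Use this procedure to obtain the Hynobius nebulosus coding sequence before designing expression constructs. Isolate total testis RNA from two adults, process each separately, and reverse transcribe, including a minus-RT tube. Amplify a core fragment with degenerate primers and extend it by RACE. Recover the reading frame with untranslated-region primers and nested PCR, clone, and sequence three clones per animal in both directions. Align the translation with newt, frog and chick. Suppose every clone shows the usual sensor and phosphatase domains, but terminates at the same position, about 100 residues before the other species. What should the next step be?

First consider whether the procedure could have created the early stop. Reverse transcription and nested PCR do introduce errors, and three clones from one reaction can inherit the same one. However, the two animals were processed separately, so a chance substitution or frameshift would have to arise at the same site twice and dominate both reactions. That is very unlikely. Incomplete reverse transcription cannot explain it either, because a cDNA must span both untranslated-region primer sites to amplify, and the frame ends at an actual stop codon read on both strands. With blank minus-RT tubes, accept the sequence as that of the testis message.

Use the alignment to establish what is missing. In this family, the voltage sensor and phosphatase domain are followed by a C-terminal C2 domain, so losing about 100 residues removes much of C2. That domain helps position the enzyme against the membrane. The protein may therefore sense voltage normally while having little or no phosphatase activity, which is the question for the expression work.

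Record the consensus as encoding a naturally shortened voltage-sensing phosphatase, and proceed to construct design. Subclone a consensus-matching reading frame, ending at its native stop, into an oocyte expression vector, and compare its sensing currents and voltage-dependent phosphatase activity with those of the full-length newt protein.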